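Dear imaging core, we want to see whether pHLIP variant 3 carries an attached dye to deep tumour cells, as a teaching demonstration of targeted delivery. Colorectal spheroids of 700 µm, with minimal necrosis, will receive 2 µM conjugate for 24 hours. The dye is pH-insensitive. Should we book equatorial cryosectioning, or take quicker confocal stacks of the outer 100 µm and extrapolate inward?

Acid could distort some dyes' brightness, but yours is insensitive to pH.

Our concern is with extending a trend into a region where binding conditions change. A carrier that is retained only at depth can build up there over hours, with no hint of this near the surface. Your stacks would cover the rim and stop before the acidic interior, where the peptide inserts. They would show a decline, and your class would conclude that delivery fails just where labelling is strongest.

Please book the sections. After this incubation, expect a moderate nonspecific rim, a trough at roughly 50-100 µm and a much brighter core, probably because retention wins out over limited penetration. Bring washed spheroids fixed in 4% paraformaldehyde, plus a matched set given non-inserting K-pHLIP. We'll cut at 5 µm and profile to the centre, checking that in your line only the active peptide labels the core.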